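A neat injection spot would have persuaded me that every labelled target belonged to the cerebellum. According to my reading, that's wrong. Tracer placed in the mouse cerebellar nuclei can also infect neighbouring parabrachial neurons, probably by running along a fibre tract, and their connections then join the map. The error can repeat in every animal.

What I take from this is that a clean-looking start says little about where a label goes afterwards, and replication won't tell me either.

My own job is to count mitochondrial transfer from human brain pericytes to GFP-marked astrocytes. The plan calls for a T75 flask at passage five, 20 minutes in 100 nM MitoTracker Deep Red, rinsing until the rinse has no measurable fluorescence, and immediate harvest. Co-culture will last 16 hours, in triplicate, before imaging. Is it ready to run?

I'm again judging containment at the start and reading the label much later. My clear rinse is the neat injection spot. It shows that little dye is outside the cells at that moment, but they will keep releasing it. The medium provides the route, and the astrocytes' own mitochondria are the unintended neighbours. All three wells could agree on an inflated transfer rate.

It isn't ready, then. The anatomist can aim away from the tract, but my cells must share medium, so the loose dye has to go first. That takes about a day. I'll move staining to the day before, follow the PBS rinse with five 10 mL washes, and leave the attached cells in 12 mL of dye-free medium for 24 hours. After harvest come two more washes. To check, I'll give astrocytes filtered medium that these donors have conditioned for 16 hours, which should produce almost no staining.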